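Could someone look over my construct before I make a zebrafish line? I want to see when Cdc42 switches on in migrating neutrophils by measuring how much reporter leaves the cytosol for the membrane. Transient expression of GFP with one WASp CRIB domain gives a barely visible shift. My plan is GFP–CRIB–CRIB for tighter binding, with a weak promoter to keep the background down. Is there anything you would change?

I would change the arrangement. In HeLa cells, directly repeated WASp CRIB domains sit at the plasma membrane without stimulation, and a weak promoter does not prevent it. You could raise a whole line whose neutrophils look permanently activated and have little response left to show.

Make CRIB–GFP–CRIB and a single CRIB fused to dimericTomato instead. Each still brings two domains together, partly avoids the resting rim, and relocates better than one domain. The dimer is the best first bet, with roughly twice the single domain's response.

Express both transiently, compare resting cells with free fluorescent protein, and drop anything strongly outlined. The tandem problem is known only qualitatively, from one construct, so this check matters in fish. Then activate Cdc42 in dim cells, ideally by rapamycin recruitment of the ITSN1 catalytic region. Calculate 100 × (1 − after/before) from background-corrected cytosolic intensities, confirm that the membrane-to-cytosol ratio rises, and exclude shape changes with a membrane marker.

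If separating Cdc42 from Rac is crucial, try an N-WASP CRIB sandwich too.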